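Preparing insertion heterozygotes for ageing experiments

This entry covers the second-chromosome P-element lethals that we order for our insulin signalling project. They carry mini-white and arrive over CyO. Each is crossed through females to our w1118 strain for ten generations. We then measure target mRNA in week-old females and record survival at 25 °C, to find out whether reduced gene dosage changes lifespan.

1. Establish a PCR spanning the transposon-gene junction, with internal transposon and genomic controls, on both parental strains. Unlisted insertions also give pigment and can also be homozygous lethal, so neither trait proves identity.
2. Inspect age-matched females every generation, because linked insertions can separate once CyO is gone.
3. Give every shade its own vial before discarding anything. The allele can be the paler one, so keeping only red flies risks losing it. Pooling mixes genotypes.
4. Genotype founders after they lay, and choose by the junction band. Evidence is too limited to favour any shade. If all are negative, restart from the stock.
5. Continue until carriers give one pigmented shade, then retest, because positives can carry both insertions. Use mapping or copy-number measurement to exclude copies that colour cannot resolve.
6. Run qPCR on about six biological replicates. A true reduction may be only a quarter, or 0.4 cycles. Recheck identity if expression rises, as it can in a wrong line.
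7. Score survival against wild-type siblings, including any second-insertion line to control for its effects.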